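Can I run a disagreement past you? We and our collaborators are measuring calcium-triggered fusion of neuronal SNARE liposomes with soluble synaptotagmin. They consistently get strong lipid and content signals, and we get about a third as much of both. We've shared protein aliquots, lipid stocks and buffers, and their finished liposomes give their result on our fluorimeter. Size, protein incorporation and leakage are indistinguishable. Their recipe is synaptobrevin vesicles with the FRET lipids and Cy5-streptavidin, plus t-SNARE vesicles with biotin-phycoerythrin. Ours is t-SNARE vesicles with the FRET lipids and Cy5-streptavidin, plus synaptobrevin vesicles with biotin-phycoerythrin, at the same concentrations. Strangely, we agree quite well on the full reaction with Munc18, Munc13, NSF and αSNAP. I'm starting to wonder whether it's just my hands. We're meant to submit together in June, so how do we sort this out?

My best bet is label placement rather than your hands. Your FRET lipids and Cy5-streptavidin are in the t-SNARE vesicles, while theirs are in the synaptobrevin vesicles. With soluble synaptotagmin, their arrangement can give much stronger lipid and content signals, whereas the full reaction is nearly insensitive to the swap.

The cause is uncertain. Basic residues on the t-SNAREs may pull anionic dyes out of synaptobrevin vesicles without fusion, inflating their lipid signal. A subset of synaptobrevin vesicles may also fuse repeatedly, leaving phycoerythrin in excess in their fused vesicles, which gives more FRET than the excess Cy5-streptavidin in yours. Check your mixing ratio too: unless it is 1:1, swapping labels changes the signal per fusion event, although that should affect the full reaction as well.

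Make both recipes side by side from the same stocks, and have your collaborators do likewise. Run them at 1:1 with equal reporter loading concentrations and identical normalisation, including the full reaction as a reference. If the result follows the recipe, move only the FRET lipids, then only the content reporters. Measuring content mixing without any lipid dyes will show whether the dyes interfere, but not which recipe is right, as both may misreport fusion. If the result follows the lab instead, do one preparation together, comparing detergent removal and timings.

For June, show both orientations in the main figures, and lower the dye content if it interferes. If the gap persists across independent preparations, don't quote either signal, or their average, as the extent of fusion. Base your conclusions on effects that hold both ways round.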